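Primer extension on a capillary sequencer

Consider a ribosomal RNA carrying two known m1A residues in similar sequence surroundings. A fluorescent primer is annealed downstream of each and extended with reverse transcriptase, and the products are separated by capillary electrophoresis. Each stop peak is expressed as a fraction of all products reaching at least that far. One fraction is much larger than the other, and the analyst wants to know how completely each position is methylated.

These peaks cannot rank the sites. Reverse transcriptase sometimes reads through m1A, and similar flanks do not guarantee similar read-through, so the smaller peak may belong to an equally or more methylated position. Calibration on short matching oligonucleotides may also fail in native RNA. Treat each background-corrected stop fraction as a minimum. To compare occupancies, isolate a fragment containing each site, digest it, and perform LC-MS with an isotope-labelled standard. Multiply m1A per total adenosine by the fragment's adenosine count. Evidence for unequal detection is limited, so check your enzyme against these values.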